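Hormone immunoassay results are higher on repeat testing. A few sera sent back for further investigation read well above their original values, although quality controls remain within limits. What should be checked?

Check first for evaporation during storage or handling. It concentrates individual sera, especially small volumes left uncapped, while fresh controls stay within limits. The quickest test is to measure sodium on the affected sera and compare it with the original result. A similar percentage rise in sodium and hormone points to water loss.

The causes to consider, likeliest first, are:

1. The sample has evaporated. Look for loose caps or long waits in open cups. Use a fresh specimen, and store future aliquots in small screw-capped tubes.
2. Thawed serum was poorly mixed, leaving concentrated layers. Thaw completely, invert several times and repeat.
3. Fibrin or debris affected the measurement, which usually gives poor duplicates. Recentrifuge and rerun the clear serum.
4. The reagent lot, calibration or analyzer changed between runs. Controls can miss this, so retest five to ten well-stored patient sera and recalibrate or change lot if they all shift.
5. The original result was falsely low. Review the flags for short sampling or bubbles, and suspect a hook effect if only a diluted repeat reads higher.

Ask too whether the repeats were pretreated in heterophile blocking tubes, which can falsely raise Beckman Access/DxI LH, and possibly other Beckman hormones, in some sera. If so, rerun an untreated aliquot.

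Interference from the patient's own antibodies is less likely because it usually affects both runs on the same method. Hold the repeat results for now, and if these checks find nothing, test a fresh draw on your own system and a different one.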